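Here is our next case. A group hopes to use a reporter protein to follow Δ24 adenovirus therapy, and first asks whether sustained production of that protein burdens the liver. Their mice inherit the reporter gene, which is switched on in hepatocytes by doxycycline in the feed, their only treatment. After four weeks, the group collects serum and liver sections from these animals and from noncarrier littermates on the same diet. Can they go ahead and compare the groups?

One terminal bleed is the standard choice, and after intravenous Δ24 virus it can mislead. Capsid-associated Kupffer cell death shows up early, and injury linked to viral gene expression comes later, so you would sample at about 12 hours and at 48–72 hours. Labs see differing patterns, so you would pilot that timing too. But these mice inherited their gene. No virus ever reached the liver, and the question concerns sustained expression. Compare their four-week ALT, AST and histology with the littermates' in the ordinary way.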